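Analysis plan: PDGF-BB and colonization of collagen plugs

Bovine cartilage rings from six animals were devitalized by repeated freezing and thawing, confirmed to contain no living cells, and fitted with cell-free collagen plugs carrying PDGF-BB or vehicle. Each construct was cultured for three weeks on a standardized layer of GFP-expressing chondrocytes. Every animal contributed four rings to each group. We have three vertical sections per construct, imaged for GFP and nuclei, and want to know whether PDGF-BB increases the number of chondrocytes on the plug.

We will compare plug cell counts directly between groups.

Such counts can mislead when living cartilage supplies the cells. Over weeks in culture its articular surface erodes and apparently releases chondrocytes, so a treatment that protects the matrix can seem to recruit poorly. Erosion and colonization must then be scored together, although findings vary between laboratories and should be checked in the tissue at hand. Our rings were devitalized and have no living cells to release. All counted cells come from the standardized layer, so no erosion adjustment is planned.

1. Code the images so that the scorer cannot identify the treatment. Exclude torn or folded sections before breaking the code.

2. Count GFP-positive, nucleated cells along the plug boundary and divide by the boundary length in millimeters. Confirm while counting that the colonizing cells carry the label.

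3. Count interior cells separately, per square millimeter, because pore size can restrict entry even when the outside is well colonized.

4. Average the three sections to give one value per construct. Then average the four constructs for each animal and treatment, so that sections are never treated as independent replicates.

5. Subtract the vehicle mean from the PDGF-BB mean for each animal. Plot all six pairs and inspect the differences for outliers.

6. Report the mean difference in boundary counts as the primary result. Its 95% confidence interval is the mean ± 2.571 × SD/√6, where SD is the standard deviation of the six differences. Analyze interior counts in the same way as a secondary result.

An interval wholly above zero will be read as greater colonization with PDGF-BB for this cell preparation. Migration, attachment and proliferation may all contribute to that increase. We will stain for collagens I and II before describing any new tissue as cartilage-like.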